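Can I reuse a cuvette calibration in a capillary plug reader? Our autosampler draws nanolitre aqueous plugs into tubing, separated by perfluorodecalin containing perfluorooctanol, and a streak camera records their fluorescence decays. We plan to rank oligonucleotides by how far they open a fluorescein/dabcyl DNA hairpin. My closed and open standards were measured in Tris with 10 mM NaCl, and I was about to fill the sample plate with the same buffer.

Each decay will come from DNA enclosed by an oil interface that your standards never met. With that carrier, low salt can change the hairpin's decay and skew your ranking, however insensitive to salt it is in bulk. Fill the plate with buffer containing 150 mM NaCl and remake both standards in it. Run them as plugs and in a cuvette, checking that individual lifetimes and amplitudes match. If they don't, step up the salt in both. Do make that check, since 150 mM is only a starting value drawn from one hairpin system.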